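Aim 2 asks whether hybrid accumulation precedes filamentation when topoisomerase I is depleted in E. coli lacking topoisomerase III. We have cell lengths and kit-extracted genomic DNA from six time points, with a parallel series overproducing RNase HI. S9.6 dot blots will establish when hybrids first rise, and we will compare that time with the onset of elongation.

Every sample will be digested with RNase III before blotting, as matched aliquots with and without RNase H. The hybrid score will be the RNase III-only intensity minus its own doubly digested partner. Partners that are not nearly blank will prompt further digestion. Onset will be assigned from these scores alone.

Untreated intensities could date the wrong event, because S9.6 detects double-stranded RNA that escapes the kit's RNase A. That RNA may increase during depletion and diminish with RNase HI overproduction, so the rescued series will count as support only after digestion.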